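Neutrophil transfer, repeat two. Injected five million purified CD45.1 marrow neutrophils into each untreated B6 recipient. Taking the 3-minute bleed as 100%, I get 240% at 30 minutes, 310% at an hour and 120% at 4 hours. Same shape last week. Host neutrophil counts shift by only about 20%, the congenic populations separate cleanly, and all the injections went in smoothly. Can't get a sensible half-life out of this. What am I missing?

Your 3-minute bleed most likely catches the cells while they're held up in the lungs. Transferred neutrophils lodge in pulmonary capillaries on first pass, especially after handling, and also marginate in liver and spleen. Their release over the next hour gives a reproducible rise with little change in host counts, so that first sample isn't a valid 100%.

Express donor counts as a fraction of the injected dose, using counting beads and a blood volume of about 75 ml/kg, and fit only the decline. Low recovery is normal. Your fall from 310% to 120% suggests a half-life of about 2.2 hours, but that rests on two points. Next time, sample at 1, 2, 3, 4, 6 and 8 hours with small or staggered bleeds. Call the result an apparent blood half-life, since marrow homing and continued release both contribute.

To confirm trapping, compare donor numbers in lung, blood, spleen and marrow at 3 and 60 minutes. Also check the inoculum against unprocessed marrow for raised CD11b and lost CD62L. If it's activated, use negative selection in calcium- and magnesium-free buffer and inject promptly, though some trapping will remain.

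If you really need the endogenous circulating half-life, an EdU or BrdU pulse-chase avoids isolation and transfer altogether.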